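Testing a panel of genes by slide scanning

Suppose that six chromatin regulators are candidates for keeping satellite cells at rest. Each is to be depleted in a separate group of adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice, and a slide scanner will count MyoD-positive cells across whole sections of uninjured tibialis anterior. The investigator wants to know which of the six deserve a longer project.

Breeding six conditional knockouts is a slow way to make a shortlist, and injuring the muscle to help a retrovirus enter would destroy the resting state. Neither may be needed. Although the retroviral vector RCAS prefers dividing cells, tail-vein delivery labels enough satellite cells bearing its receptor, TVA, to score a knockdown in this muscle and line without injury. Results vary among laboratories, so the work begins with a pilot.

Give tamoxifen to a few TVA-positive and TVA-negative mice. Starting three days later, inject concentrated, titered RCASBP(A) carrying scrambled shRNA and mCherry by tail vein on three consecutive days. Supply EdU continuously during dosing and for several days afterward. Three weeks after the last dose, count labeled Pax7+ cells. Labeling must be plentiful enough to score, depend on TVA and lie mostly in EdU-negative cells. The last condition matters because infection during quiescence is unproven. If the virus marks cells that happen to divide, a phenotype could mean failure to return to rest.

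For the panel, use the same schedule with each candidate shRNA and a titer-matched scrambled control. In controls, expect over 95% of labeled single cells to be Pax7+, under 5% to be MyoD+, and a small percentage of fibers to be labeled. These figures do not measure how much of the pool is reached. Include mixed hairpins against tristetraprolin, which more than triple the MyoD+ fraction and raise the ratio of labeled fibers to labeled single cells.

Have the scanner report both measures, since loss of single cells also raises the ratio, and confirm target depletion. To attribute fiber labeling to fusion, add a harvest at about three days. Evidence that fibers are still unlabeled then is anecdotal, and blank fibers are informative only if satellite cells already show mCherry.

Run the panel if the pilot meets all three conditions. Otherwise, use conditional knockouts or a vector that infects nondividing cells.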